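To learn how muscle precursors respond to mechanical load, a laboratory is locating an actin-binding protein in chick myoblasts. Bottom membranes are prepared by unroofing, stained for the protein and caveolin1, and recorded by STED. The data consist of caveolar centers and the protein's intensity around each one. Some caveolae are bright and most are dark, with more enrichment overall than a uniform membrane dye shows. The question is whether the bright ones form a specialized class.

Consider how a caveola becomes bright. Its radius is about 50 nm, and the microscope blurs over roughly another 50 nm. Protein about 100 nm from its center can therefore contribute signal without belonging to it. Clathrin rims often lie within that reach.

Let p be the fraction of caveolae truly carrying the protein, a the fraction beside clathrin, and q the probability that such a neighbor supplies signal. Assuming independence and negligible background,

bright fraction = p + (1 − p)aq.

Setting p = 0.2 and q = 0 gives 20%, but so does setting p = 0 and aq = 0.2. A uniform dye is not concentrated on rims, so it cannot estimate aq, and randomization removes the adjacency altogether.

To isolate p, select caveolae for which a is zero. Stain clathrin as a third channel on those same membranes, classify each caveola by signal within 75 nm, and compare those inside and outside 100–150 nm from a clathrin edge. Vary this boundary, which lacks experimental validation. A caveolar subset is supported when distant caveolae remain bright more often than chance and an identically scored dynamin2 sample predict.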